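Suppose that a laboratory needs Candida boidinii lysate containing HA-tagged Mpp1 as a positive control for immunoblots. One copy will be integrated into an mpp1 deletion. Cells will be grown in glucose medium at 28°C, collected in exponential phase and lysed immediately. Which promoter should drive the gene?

The customary choice, TDH3, would make a constitutive promoter the only source of a normally induced activator. Such an arrangement can fall short once cells enter conditions that call for the induced amount. In this yeast, Mpp1 made from TDH3 declines after transfer to methanol, its targets are weakly expressed, and a single copy cannot support growth.

That failure requires the transfer. These cells spend the entire culture on glucose, where TDH3 is active, the protein is made, and growth does not depend on Mpp1. The lysate need only provide a band, so there is no induced level to match.

Use the ordinary TDH3 cassette. Grow a verified transformant on glucose, prepare the lysate and freeze it in aliquots.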